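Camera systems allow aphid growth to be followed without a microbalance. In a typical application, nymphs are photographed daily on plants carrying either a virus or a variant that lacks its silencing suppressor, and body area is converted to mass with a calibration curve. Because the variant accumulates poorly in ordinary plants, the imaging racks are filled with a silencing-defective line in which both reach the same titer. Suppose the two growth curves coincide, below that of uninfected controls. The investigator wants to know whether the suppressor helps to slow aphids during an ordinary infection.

Every curve here comes from a mutant host. The mutation that levels the titers can also change why aphids stay small, and a camera cannot tell an underfed nymph from a poisoned one. Coinciding curves may therefore conceal a large effect of the suppressor.

Set up mock, intact and deletion treatments in both wild-type and mutant plants, and confirm titers. Image at least 24 nymphs per treatment for five days. Move them all to healthy wild-type plants and continue, comparing growth rates with those of transferred mock aphids from the same genotype. Separately, take 12-hour electrical penetration graphs from about 15 adults per treatment, and compare phloem ingestion with matching mocks, overall and in each half.

Less ingestion followed by recovery indicates deterrence. Undiminished ingestion without recovery suggests toxicity, although it identifies no toxin. Other pairings are unresolved.

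Finally, ask which treatment behaves like intact virus in wild-type plants. If the variant does so at restored titer, the suppressor is unnecessary as a trigger, though it may support accumulation. A mechanism that intact virus produces only in the mutant is a latent activity and does not explain ordinary infection.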